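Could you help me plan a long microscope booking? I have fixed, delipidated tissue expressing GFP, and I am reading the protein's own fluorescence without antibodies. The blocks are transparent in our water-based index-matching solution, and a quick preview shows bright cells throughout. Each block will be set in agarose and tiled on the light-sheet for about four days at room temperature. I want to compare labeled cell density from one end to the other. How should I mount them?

Tiled volumes are collected sequentially while GFP bleaches under light and fades with time, so late regions can look sparsely labeled even at low laser power. Add 1% (w/w) EDTP (Quadrol, not EDTA) to your matching solution, using 1 g per 99 g. Equilibrate the blocks in darkness, and keep that concentration in the agarose and imaging bath to prevent washout. Recheck the refractive index. Expect brighter GFP and partial protection. Multiday evidence is mostly qualitative, so pilot spare tissue against a pH-matched control, keep exposure low, and finish by reimaging your first tile.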